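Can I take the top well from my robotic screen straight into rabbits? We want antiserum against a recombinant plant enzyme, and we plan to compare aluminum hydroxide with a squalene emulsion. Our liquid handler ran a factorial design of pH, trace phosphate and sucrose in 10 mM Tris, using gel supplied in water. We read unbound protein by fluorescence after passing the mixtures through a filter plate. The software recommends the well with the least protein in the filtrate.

Not yet. Your software optimized binding, which does not rank potency, and every well shares one condition you never properly varied: low ionic strength. Aluminum hydroxide prepared that way can hold the protein beautifully and still raise a weak response, so the emulsion could win unfairly.

Add wells containing Tris, sucrose and 140 mM NaCl in the final volume. If the robot combines equal volumes of protein solution and your gel, the protein side needs 280 mM. PBS is another candidate, although its phosphate competes for the gel surface. Read binding again, and check that the enzyme stays folded and soluble, because precipitate would look like bound protein on a filter. Keep candidates that bind around three quarters of the protein.

Then prepare the finalists with identical mixing and standing times, and choose by rabbit titers, holding aluminum constant over about three antigen doses spanning a hundredfold range. With room for just one alum group, use Tris with NaCl. The benefit is not established across proteins or species, and a low-salt group would tell you whether it applies to yours.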